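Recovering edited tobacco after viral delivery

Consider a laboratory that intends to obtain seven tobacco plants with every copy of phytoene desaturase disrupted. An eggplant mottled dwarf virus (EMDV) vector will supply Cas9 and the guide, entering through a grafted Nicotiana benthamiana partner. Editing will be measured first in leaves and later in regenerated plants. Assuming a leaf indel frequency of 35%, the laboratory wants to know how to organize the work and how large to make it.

A leaf indel frequency arises from pooled DNA, in which edited and unedited copies from many cells are counted together. Each regenerant, by contrast, grows from one cell or a few. The two measures differ: edited regenerants occur at approximately half the leaf frequency. Infection may hinder shoot formation, or shoots may originate in cells that the virus seldom enters.

The leaf frequency itself depends strongly on graft orientation. Although a scion might seem better placed to import virus, tobacco accumulates about threefold more leaf editing as the rootstock when this guide is introduced after healing. Tobacco therefore belongs below the union, and the work proceeds under insect-proof containment.

1. Join an N. benthamiana scion to a tobacco rootstock by wedge grafting at six to eight weeks of age.
2. Maintain continuous light, 27°C and 80% humidity for seven days. Thereafter use 25°C and a 16-hour photoperiod.
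3. Inoculate two scion leaves with sap from N. benthamiana carrying the vector. Systemic symptoms reach the scion in about two weeks and the tobacco in about four.
4. Determine indel frequency in young, symptomatic tobacco leaves by amplicon sequencing.
5. Incubate leaf discs for four to six weeks on Murashige and Skoog medium containing 1 mg/L benzylaminopurine and no selective agent. Omit hormone for rooting.
6. Genotype each target copy and assay for EMDV by RT-PCR. Roughly a tenth of regenerants are both edited and free of virus.
7. Self fertile edited plants and retest the progeny for edits and virus. Complete phytoene desaturase knockouts are albino and must be kept in culture.

The uncorrected estimate is 7 ÷ 0.35 = 20 shoots. This must be at least doubled for edits of any kind and tripled for complete knockouts. The laboratory should therefore regenerate 60 shoots from rootstock leaves, genotype the first 20–30, and rescale to the rate it finds.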